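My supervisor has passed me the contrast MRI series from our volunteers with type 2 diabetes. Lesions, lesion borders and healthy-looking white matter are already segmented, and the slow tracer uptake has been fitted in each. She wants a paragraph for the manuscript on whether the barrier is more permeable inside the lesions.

I should report plasma volume (vp, the Patlak intercept) and compare regional slopes twice, with and without vp as a covariate, treating regions as repeated measures within volunteers. Slopes alone cannot answer her, because they multiply permeability by vessel surface.

Published lesion and border vp values point both ways relative to normal tissue, so I will look at ours first.

My wording needs care too. Lesions may contain fewer, broader vessels, making vp overstate their surface. If their excess survives adjustment, I will write that it suggests greater permeability. If it fades, I will write that greater permeability remains possible.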